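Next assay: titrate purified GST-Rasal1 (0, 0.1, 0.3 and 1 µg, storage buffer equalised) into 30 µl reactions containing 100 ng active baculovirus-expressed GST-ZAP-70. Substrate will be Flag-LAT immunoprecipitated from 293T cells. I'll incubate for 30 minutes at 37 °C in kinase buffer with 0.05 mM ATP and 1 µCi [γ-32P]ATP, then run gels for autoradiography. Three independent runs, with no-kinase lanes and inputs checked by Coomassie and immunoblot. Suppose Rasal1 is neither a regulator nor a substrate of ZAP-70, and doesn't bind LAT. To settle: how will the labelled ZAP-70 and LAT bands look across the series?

Band intensity reflects the phosphate transferred to ZAP-70 and LAT during the incubation. Kinase, substrate, ATP and storage buffer are constant across the series, so their effects should cancel. What does not automatically cancel is everything that rises with Rasal1: its GST tag, the total protein and any co-purifying enzymes.

The tag and protein load could conceivably imitate inhibition. At the highest dose there is roughly 0.3 µM GST-Rasal1 against 35 nM kinase, an excess of about eightfold. However, this is only 0.03 mg/ml of added protein, far too little for crowding. GST dimerises, but both fusions arrive as stable dimers, and any exchange of partners would not be expected to block the kinase site. GST is also a poor substrate for this selective kinase, so competition would require implausibly tight binding. Extra protein might slightly protect the kinase from adsorption to the tube, although the immunoprecipitate already supplies protein to every reaction.

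A contaminating ATPase or phosphatase would also scale with dose. Each reaction contains 1.5 nmol of ATP, so removing half would take about 25 pmol per minute. A picomole of a typical co-purifying chaperone, turning over roughly once a minute or less, falls well short. A tyrosine phosphatase could matter at lower abundance, but nothing about this purified preparation suggests that one is present.

The autophosphorylated GST-ZAP-70 band, near 95–100 kDa, and the LAT band, near 36–40 kDa, should therefore each stay essentially constant from 0 to 1 µg of Rasal1, with only ordinary scatter from pipetting and bead recovery. GST-Rasal1 should appear as an increasing Coomassie band near 115–120 kDa without appreciable label, and the no-kinase lanes should show little or no signal.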